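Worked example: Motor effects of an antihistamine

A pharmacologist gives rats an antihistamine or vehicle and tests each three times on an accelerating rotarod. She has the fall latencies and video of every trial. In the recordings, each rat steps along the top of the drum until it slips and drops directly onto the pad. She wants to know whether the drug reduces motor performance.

Fall latency needs splitting when animals cling to the drum and revolve with it. The clock then measures both keeping pace and hanging on, and a difference in the second can be mistaken for poor coordination. These rats never ride around, so walking time equals fall latency and there is no second phase to score.

Analyze the latencies as usual, with treatment as a factor and trials as repeated measures. Report the difference and its confidence interval. Shorter latencies in treated rats would mean that they stopped keeping pace sooner.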